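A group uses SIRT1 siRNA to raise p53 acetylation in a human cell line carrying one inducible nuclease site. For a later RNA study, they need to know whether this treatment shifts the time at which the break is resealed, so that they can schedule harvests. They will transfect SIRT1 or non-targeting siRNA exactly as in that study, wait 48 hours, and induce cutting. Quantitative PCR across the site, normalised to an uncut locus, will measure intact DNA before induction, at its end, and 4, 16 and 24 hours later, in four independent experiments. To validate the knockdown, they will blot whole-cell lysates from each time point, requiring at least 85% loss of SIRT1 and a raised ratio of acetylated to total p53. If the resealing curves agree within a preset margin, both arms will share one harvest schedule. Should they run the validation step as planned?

What the validation must establish depends on how the result will be used. Here, matching curves would justify a shared harvest schedule for one particular siRNA treatment. The blot therefore needs to show that the treatment worked as it is meant to in the later study, so that agreement cannot be blamed on a failed transfection.

A whole-cell blot cannot show where the remaining SIRT1 sits. Up to 15% could persist, perhaps on chromatin, and that might be ample to serve a single break. This would seriously weaken a claim that SIRT1 is unnecessary for repair. However, the RNA study will use exactly the same transfection and should leave the same residual pool. If that pool keeps resealing on time here, it will do so there, and the schedule will still be right. Fractionating chromatin or measuring SIRT1 at the break would not change the decision.

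Recovery of the protein during the experiment is covered by sampling every time point. A rise in p53 abundance could masquerade as increased acetylation, but the ratio to total p53 accounts for that. Cutting may itself promote acetylation, yet the non-targeting arm is cut too and supplies the comparison at each time. One break is a weak stimulus, so the acetylated band could be faint. Still, the group already uses this treatment to raise acetylation in this line, and failure to see that rise would be something they needed to know before collecting RNA. Adding a damaging drug to strengthen the band would test different conditions.

The two criteria thus confirm both loss of the protein and the intended downstream effect, over the period in which resealing is measured. They do not predict whether the curves will agree, which the four experiments must settle. There is good reason to be confident that they are sufficient for this limited purpose, and the group should carry out the validation as planned.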